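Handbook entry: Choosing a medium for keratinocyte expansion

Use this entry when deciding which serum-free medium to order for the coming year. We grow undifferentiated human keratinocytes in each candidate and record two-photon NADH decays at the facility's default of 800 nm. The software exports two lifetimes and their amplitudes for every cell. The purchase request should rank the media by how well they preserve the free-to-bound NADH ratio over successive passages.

1. Postpone ranking. Keratin overlaps NADH in color and location, and its roughly 1.5 ns decay passes for bound NADH even in excellent fits.
2. Scan keratinocytes and fibroblasts from 725 to 810 nm. Lifetimes climbing toward 1.5 ns only in keratinocytes implicate keratin.
3. Reimage at one wavelength within 720–750 nm, because interference increases steeply from about 780 nm.
4. Immunoblot keratin across media and passages and, if feasible, compare keratin 14 silencing with a non-targeting control, because some interference persists.
5. Rank on apparent ratios only where keratin levels are comparable.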